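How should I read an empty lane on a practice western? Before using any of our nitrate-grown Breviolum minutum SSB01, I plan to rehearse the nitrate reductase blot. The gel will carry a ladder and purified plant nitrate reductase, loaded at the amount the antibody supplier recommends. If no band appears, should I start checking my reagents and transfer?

Yes. An empty lane can mislead when it contains Symbiodiniaceae from routine nitrate culture, because those cells can grow well with little or no detectable nitrate reductase. Your lane will contain a known amount of purified enzyme, so the algae's nutrition has no bearing on it. A missing band would mean something is wrong with the standard or the assay. Stain the membrane to check transfer, confirm that the standard is intact, and check both antibodies and the detection reagent. Get that band working before you use any algal samples.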